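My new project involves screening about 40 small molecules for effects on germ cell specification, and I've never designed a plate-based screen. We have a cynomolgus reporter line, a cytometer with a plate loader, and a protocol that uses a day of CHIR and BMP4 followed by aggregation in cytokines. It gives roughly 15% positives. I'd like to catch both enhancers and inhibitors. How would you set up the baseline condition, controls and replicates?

I'd keep your current protocol as the baseline, since 15% leaves room to move in both directions. First run a BMP4 titration in the aggregates, including zero as a candidate baseline. After a day of CHIR and BMP4, some lines need no more and can even be suppressed by it, though yours may not be one. If the response rises with dose and yours is saturating, drop to one giving about 10%, provided it's reproducible. If it's flat or falls, use the lowest dose that works well, even zero. Add compounds at aggregation and read on day 4. Treating during preinduction asks about competence, so is best done as a separate screen.

Use low-attachment U-bottom 96-well plates with your usual cell number, typically 3,000 to 4,000 per well, and fill the outer wells with PBS. The inner 60 will hold 40 compounds, 12 scattered vehicle wells, four with 500 nM LDN193189 as an inhibitor control, and four with full-dose BMP4 as an enhancer control if it beat your baseline in the titration. Match DMSO throughout at 0.1%, and bring undifferentiated cells to set the reporter gate. Don't use BMP4-free aggregates as the negative control, since they may hold plenty of real positives.

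Test 0.1, 1 and 10 µM, adjusting for compounds of known potency, with duplicate plates at each dose. That's six plates per run. Do three independent inductions with different layouts, as these are your real replicates. If that's too much, use one dose in the first pass and accept missing some hits.

Before committing, pilot a plate of vehicle and inhibitor controls, aiming for a vehicle CV under about 20% and clear separation. Dissociation is usually the weak point, so practise digesting in the plate, add DNase and a viability dye, and have the loader mix before sampling. Aim for at least 1,000 live events per well, and pool two or three aggregates if you fall short.

Normalise to each plate's vehicle wells, and shortlist changes of about 1.5-fold or more that recur across runs. Acquire a fixed volume so you also get absolute counts, because killing negative cells can look like enhancement. Confirm hits with a full dose response, a reporter-negative line to exclude compound fluorescence, and SOX17 and TFAP2C staining.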